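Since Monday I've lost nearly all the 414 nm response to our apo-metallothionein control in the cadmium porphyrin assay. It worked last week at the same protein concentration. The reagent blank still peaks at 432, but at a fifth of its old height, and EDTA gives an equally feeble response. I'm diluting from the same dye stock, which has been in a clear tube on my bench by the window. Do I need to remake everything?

Probably just the dye. Porphyrins bleach in daylight, and a blank at a fifth of its old height, with EDTA failing too, points to lost porphyrin rather than bad protein.

- Make fresh stock from powder and compare equal dilutions of old and new in assay buffer without cadmium. A much weaker Soret peak in the old stock confirms it.
- Prepare fresh cadmium reagent, let the complex form fully, and check that the 432 nm peak is back. Test EDTA, then your control.
- If the blank stays low, check the dilution and remake the buffer. If only the protein fails, try a fresh aliquot, since apo-metallothionein oxidises readily.

Keep the new stock cold in foil-wrapped aliquots, and repeat any samples run since Monday.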